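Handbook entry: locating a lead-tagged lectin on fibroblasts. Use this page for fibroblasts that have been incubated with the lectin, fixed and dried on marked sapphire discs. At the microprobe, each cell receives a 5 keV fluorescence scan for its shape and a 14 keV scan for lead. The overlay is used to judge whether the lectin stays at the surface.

1. Scan a spare twice at 5 keV and compare its width. Fixed, dried cells can shrink at this energy, although labs' experiences vary.
2. Finish every 14 keV lead map first. This captures the lectin's position before low-energy exposure can draw it inward and mimic uptake.
3. Take the 5 keV outlines last, as quickly as contrast allows, because cells may contract during the scan itself.
4. Keep this order even with good disc marks, because aligning on them removes drift but cannot restore a cell's shape.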